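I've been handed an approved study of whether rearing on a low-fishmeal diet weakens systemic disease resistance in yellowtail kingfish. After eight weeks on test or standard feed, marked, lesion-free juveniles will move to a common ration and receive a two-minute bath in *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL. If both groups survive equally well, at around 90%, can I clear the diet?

We would be probing an internal property through a closed surface, and what goes unreached tends to look robust. Bacterial walls can similarly withstand a digesting enzyme until detergent opens the cells, probably because they were inaccessible. Here skin and mucus probably stop the bacteria before internal defenses are tested, so I could pass a harmful diet.

That result wouldn't clear it. Intact kingfish suffer only low, variable mortality from short baths even at this concentration, and changing the dose is unlikely to help. I'll seek approval for a 1–2 mm tail cut under anesthesia before immersion, which ties mortality to dose. I'll pilot 10⁴–10⁷ CFU/mL for 60–80% mortality in cut, standard-fed fish, then cut both groups identically and mix them equally in each tank. Transmission to uninjured fish is uncommon, but cut fish may be more susceptible, so I'll keep cut, sterile-bath controls both there and on separate water.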